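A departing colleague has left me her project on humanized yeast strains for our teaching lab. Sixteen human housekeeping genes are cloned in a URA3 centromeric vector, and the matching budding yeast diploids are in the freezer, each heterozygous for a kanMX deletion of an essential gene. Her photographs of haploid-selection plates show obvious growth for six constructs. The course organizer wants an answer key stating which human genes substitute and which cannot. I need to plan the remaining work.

The usual shortcut is to reject whatever resembles empty vector on Magic Marker plates, but that can discard around a third of the genes that really work. Feeble rescue can disappear among background colonies, and the plates sometimes miss the yeast gene itself. Even when that control grows, it tells me nothing about detecting weaker rescue.

If we only wanted a few working strains, I could label the rest untested by dissection. An answer key asserts failures too, so I need micromanipulator time for all ten remaining genes.

1. I will compare each construct's plate with empty-vector and native-gene plates, keeping obvious positives that prove plasmid-dependent.
2. For everything else, I will dissect tetrads from her diploids carrying the construct or either control. They will sit on YPD for about a week, since discarding plates early could lose the slow growers.
3. I will count colonies per tetrad. The vector control should never exceed two, while occasional threes or fours suggest rescue. Plasmid inheritance is incomplete, so I must not insist on fours.
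4. I will make replicas on G418, uracil dropout, and 5-FOA. A spore that grows on the first two and fails on the last is rescued, even if its colony was a speck.
5. After twenty tetrads, I will tally Ura-positive, G418-sensitive spores as a proxy for deletion spores that got the plasmid, and keep going until there are about fifteen.

The key will say "complements" wherever rescued spores turn up repeatedly, adding "partial" for colonies reliably smaller than native rescues. It will say "does not complement" only if sufficient tetrads yield none while the native gene rescues, with a warning about expression, localization, and codon differences. A failed native dissection or surviving empty-vector deletion spores will mean "unresolved".

Not every lab sees this problem, and its size is poorly pinned down. Giving plating and dissection their own columns will show whether it affects our human genes.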